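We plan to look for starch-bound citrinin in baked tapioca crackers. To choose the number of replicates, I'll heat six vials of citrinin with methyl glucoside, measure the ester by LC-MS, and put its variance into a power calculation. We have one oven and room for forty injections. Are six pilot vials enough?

Your pilot and your main experiment use different materials, and scatter only transfers between them if both generate the same signal. Methyl glucoside, for reasons still unexplained, depletes citrinin with little or no detectable conjugate. You would mostly be measuring baseline noise, and might abandon a workable project.

I suspect that tapioca will form conjugates as soluble starch does, but that needs checking before you count replicates. Heat 200 µg citrinin dried onto 100 mg of each starch at 140 °C for an hour, in triplicate with controls. Digest with heat-stable α-amylase at 95 °C for 30 minutes. Look for m/z 369.154 and 531.207, which have shed water and CO₂, since the intact ester hardly shows. If tapioca gives them, take your variance from the 369 signal in spiked, baked crackers, digested with amylase and then overnight with amyloglucosidase at 55 °C.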